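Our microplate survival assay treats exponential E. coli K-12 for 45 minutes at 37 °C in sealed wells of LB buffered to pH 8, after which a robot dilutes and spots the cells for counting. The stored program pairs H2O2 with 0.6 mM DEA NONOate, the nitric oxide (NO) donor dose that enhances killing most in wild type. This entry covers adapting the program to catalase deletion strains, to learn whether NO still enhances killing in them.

Most people would first dilute the peroxide and leave the donor alone. That risks a false negative, so reprogram both.

1. Make 0.06 mM donor with 0.5 mM H2O2 the priority well. Roughly 0.03 mM already blocks respiration, which promotes Fenton damage. Extra NO helps in wild type mainly by inhibiting catalase, but it also protects cells, and in the mutant this can cancel sensitization.
2. Dispense 0, 0.06, 0.15 and 0.6 mM donor by row and 0, 0.25, 0.5 and 0.75 mM H2O2 by column, so that every mixture has its controls.
3. If possible, find the lowest donor dose that stops oxygen consumption in your wells and cover up to five times that. Seals and headspace alter gas loss, and these doses rest on one strain background and medium.
4. Convert counts to surviving fractions, S, and calculate I = log10[S(both) / (S(donor) × S(H2O2))] to discount each agent's own toxicity. Negative values mean sensitization.
5. Inspect every row before reporting no effect, because the 0.6 mM row may read zero while lower rows are negative.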